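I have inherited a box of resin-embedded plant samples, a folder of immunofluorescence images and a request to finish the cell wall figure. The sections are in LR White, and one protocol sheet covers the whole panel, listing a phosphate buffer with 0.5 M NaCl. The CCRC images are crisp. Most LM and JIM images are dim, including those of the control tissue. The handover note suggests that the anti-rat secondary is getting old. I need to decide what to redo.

That 0.5 M NaCl catches my eye. It is normal for CCRC antibodies, but LM and JIM antibodies can bind inconsistently in it. They are also the rat antibodies in this panel, whereas the CCRC ones are mouse, so a salt problem and a tired secondary would leave the same pattern. The dim control cannot settle it, having only ever been labeled in high salt.

First I will make two lots of 10 mM potassium phosphate at pH 7.2, one with 29.2 g NaCl per liter (500 mM) and one with 5.84 g (100 mM).

Next I will cut replicate adjacent sections and split them between the buffers. Each set needs known positive tissue, and a no-primary control in case lower salt raises background. I will use the existing secondary and hold lots, dilutions, times and exposure constant. Every wash must be in the assigned buffer, and so must the secondary, or my low-salt sections would spend a whole incubation in high salt. I will match the block and primary diluent too, though that is just caution.

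Then I can read the outcome. If specific signal comes back at 100 mM, salt was limiting and the old LM and JIM labeling must be redone. If the positive tissue is dim either way, I will check the secondary and the primaries. If it is bright at 100 mM and my samples are still dim, they have few accessible epitopes. Even then I cannot claim that the polymer is scarce, since masking, substitution or esterification might be responsible.

For the figure, CCRC antibodies will stay at 500 mM on their own slides. Each antibody gets one buffer across all samples, stated in the methods.

I should remember that this rests on one lab's experience in Arabidopsis, without a titration. Some of my antibodies may be indifferent to salt, and my paired sections should show which.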